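Dear student,

When does a blank patch mean that something is missing? In developing oat grain, an antibody to the wall polysaccharide xylan leaves certain cell layers almost unstained. Treat the section with alkali and they stain strongly, probably because obstructing acetyl groups come off. An antibody reports only the material that it can touch, which brings me to your plan.

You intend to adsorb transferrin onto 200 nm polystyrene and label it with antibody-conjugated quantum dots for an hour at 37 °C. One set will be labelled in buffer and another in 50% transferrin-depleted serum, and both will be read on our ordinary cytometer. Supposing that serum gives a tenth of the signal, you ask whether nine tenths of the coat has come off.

You would be inferring amount from binding while changing what surrounds the target, and covering a site silences it as well as removing it does. Your transferrin corresponds to the xylan, and loosely associated serum proteins probably supply the cover. You could end up calling an intact coat unstable.

In 50% serum, even after depletion, expect only 5–20% of the buffer signal with the epitopes still in place. Unlike the oat's cover, this one should yield to a simple wash.

Work near 10¹¹ particles/mL, so that each event sums many particles and clears the noise, and hold concentration and settings constant. Titrate the probe to a plateau in each medium. Then expose one aliquot to serum, wash it and label in buffer, to test for protein loss. Label another in buffer, wash it and read in serum, to test for optical interference. If both match the buffer sample, and you measure negligible free transferrin in the serum, conclude that the coat remains and serum hinders binding to it.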